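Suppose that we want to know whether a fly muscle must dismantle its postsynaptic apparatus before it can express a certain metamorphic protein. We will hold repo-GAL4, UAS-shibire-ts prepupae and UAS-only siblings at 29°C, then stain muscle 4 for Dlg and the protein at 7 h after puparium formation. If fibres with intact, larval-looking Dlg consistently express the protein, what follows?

One group carries an engineered stock's chromosome and the other does not. Such stocks can have unadvertised defects, much as a standard Neurospora mapping strain largely lacks that fungus's usual ability to mutate duplicated DNA. Indeed, repo-GAL4 alone can arrest 50-70% of junctions in these conditions, so any claim that shibire caused the arrest needs a driver-only cross.

To mislead, however, the driver's effect must be credited to something else, and this question assigns no cause to the arrest. Both features are observed directly in the same fibre. Whether shibire or the driver stock preserved the junction, the protein has appeared while the structure still stands.

Proceed with the planned genotypes and record both stains fibre by fibre. The supposed result would show that breakup of the Dlg pattern is not an obligatory step before the protein appears.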